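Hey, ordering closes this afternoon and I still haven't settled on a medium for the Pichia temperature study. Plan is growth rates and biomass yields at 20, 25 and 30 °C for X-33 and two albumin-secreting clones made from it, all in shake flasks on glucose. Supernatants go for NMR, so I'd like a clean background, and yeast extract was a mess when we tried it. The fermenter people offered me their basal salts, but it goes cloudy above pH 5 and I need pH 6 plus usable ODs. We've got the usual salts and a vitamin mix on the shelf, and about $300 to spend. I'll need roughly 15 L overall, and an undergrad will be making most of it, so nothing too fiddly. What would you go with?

Order yeast nitrogen base without amino acids, with ammonium sulfate, and buffer it with potassium phosphate. It's easy to make and adds very little proton NMR background. At 6.7 g/L you need just over 100 g, so get about 250 g, which should fit your budget. Get 5 g of L-histidine too: X-33 has a partly defective His4 and grows slowly without it, which could confound your temperature comparison.

Per liter, combine 665 mL sterile water, 200 mL of 1 M potassium phosphate at pH 6.0, 100 mL of filter-sterilized YNB stock (67 g/L), 10 mL of filter-sterilized histidine (4 g/L) and 25 mL of 20% glucose. Sterilize the stocks separately and mix them cool to avoid precipitation. Expect roughly 2.5 g/L dry biomass, or OD 3 to 5, enough for rates and yields. Use baffled flasks filled to 10%.

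I've kept glucose low because ammonium uptake releases acid and phosphate buffers weakly at pH 6. If you need denser cultures, use double YNB and 1 to 2% glucose, scaling histidine with the glucose, but plan on correcting the pH with KOH. Avoid MES and citrate, which would dominate your spectra. Homemade salts plus your vitamins are cheaper, but worth the extra preparation only if YNB can't arrive in time.

Pilot all three strains first, checking final pH and that doubling the histidine doesn't raise the growth rate. Run a medium blank by NMR, where histidine will add a few small, assignable peaks. Use your own parent as the benchmark, with precultures in the same medium at each temperature, and report the supplement with your rates.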